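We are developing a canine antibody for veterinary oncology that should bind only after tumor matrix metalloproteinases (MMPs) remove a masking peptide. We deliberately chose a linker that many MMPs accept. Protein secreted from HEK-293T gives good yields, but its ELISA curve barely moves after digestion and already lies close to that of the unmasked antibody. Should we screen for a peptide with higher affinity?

Hold off until you know the peptide is still attached. HEK-293T is a source of MMP-2, -11, -15, -16 and -17, and a promiscuous linker can be almost entirely processed during production.

First, substitute a length-matched 3C protease linker. If that antibody also binds without digestion, go ahead with your screen. If it stays masked, move the original into a sequence-verified line lacking all five MMPs, and confirm that unmasked antibody yield holds up. Simply adding marimastat should be expected to leave some active material, while the knockout can abolish this background.

Transfect near 70% confluence, replace the medium with Opti-MEM at 24 hours, and collect at 48. At equal antibody concentrations within the ELISA's linear range, calculate leak as (undigested − mock)/(unmasked − mock). Look for agreement with the 3C version and near-full binding after digestion. Also blot a version with a tagged mask, where a smaller, tagless chain indicates early cutting.

The limited evidence concerns membrane protein, and reports from other labs are mixed, so test both hosts with your secreted antibody.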